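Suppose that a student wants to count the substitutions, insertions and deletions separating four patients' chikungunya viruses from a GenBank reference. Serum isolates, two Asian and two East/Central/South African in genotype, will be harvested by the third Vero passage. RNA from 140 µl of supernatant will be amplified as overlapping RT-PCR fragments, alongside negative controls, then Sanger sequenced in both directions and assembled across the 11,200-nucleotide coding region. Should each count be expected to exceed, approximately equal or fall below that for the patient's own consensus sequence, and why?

The comparison depends on how much the consensus can change between serum and third passage. Chikungunya virus generates variants readily, but Sanger sequencing reports the majority base, so a new mutation must rise to roughly half the population to alter the call. Scattered reverse transcription and PCR errors likewise disappear when the products are sequenced directly.

Could a deletion arise in Vero cells and be mistaken for the patient's? It would have to be strongly favoured to take over within three passages. Most coding deletions cripple the virus, and defective genomes mainly accumulate during repeated passage at high multiplicity. The deletion-prone 3′ untranslated region lies outside your count. A short in-frame deletion in the variable part of nsP3 is plausible, but these occur naturally, including in Asian genotype viruses, so finding one would not by itself suggest a culture artefact.

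An adaptive substitution, for example in E2, is somewhat more likely, but I would roughly expect zero to two consensus changes per isolate. By comparison, genotypes differ by several percent, or hundreds of sites across 11,200 nucleotides, and strains within a genotype commonly differ by tens to hundreds. Passage would matter only if the reference were nearly identical to the patient's virus, or if the claim rested on one particular mutation.

Each count should therefore approximately equal that for the patient's own consensus, often exactly and occasionally higher by one or two. The differences will overwhelmingly reflect natural divergence, with the largest counts in isolates whose genotype differs from the reference.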